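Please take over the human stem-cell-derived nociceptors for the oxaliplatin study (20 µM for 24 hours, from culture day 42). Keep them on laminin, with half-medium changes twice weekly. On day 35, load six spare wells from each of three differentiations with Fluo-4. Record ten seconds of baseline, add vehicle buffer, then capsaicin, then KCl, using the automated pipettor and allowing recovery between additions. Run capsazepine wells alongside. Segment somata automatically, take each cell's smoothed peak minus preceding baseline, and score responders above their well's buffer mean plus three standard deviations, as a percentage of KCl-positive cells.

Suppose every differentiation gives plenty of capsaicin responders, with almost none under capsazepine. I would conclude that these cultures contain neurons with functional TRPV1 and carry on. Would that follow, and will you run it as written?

The first thing a neuron feels in this assay, after dye loading, is a push of liquid from the pipettor. Sensory neurons can answer that shear with a calcium rise, so I wonder whether the addition could masquerade as a capsaicin response. But buffer arrives first through the same pipettor and sets each well's threshold. The capsazepine wells also experience the same sequence, so a mechanical response to the second addition should appear there too. Their near silence would argue strongly against that explanation.

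While it waits, the neuron may fire spontaneously, and ten seconds of baseline will sample that poorly. Taking a peak also tends to turn noise into a positive number. However, the buffer response is scored the same way, and neither noise nor drift should disappear selectively under capsazepine. The antagonist can affect other channels, including voltage-gated calcium channels, but activation by capsaicin together with its blockade is still most simply explained by TRPV1.

After capsaicin, the cell may be desensitised or still clearing calcium. It only meets capsaicin once, so desensitisation cannot spoil the response already recorded. Lingering calcium could shrink its KCl response and exclude it from the count, but recovery is allowed, and losing strong responders would understate the percentage. It would not create responders where none exist.

Finally, I consider the week between imaging and oxaliplatin. The imaged wells are spares, so the study neurons never experience dye, capsaicin or the KCl challenge. They may mature further by day 42, but wholesale loss of TRPV1 under unchanged feeding seems unlikely. Your claim also requires neither a pure nociceptor population nor any particular sensitivity to oxaliplatin.

I am confident that the stated result would support the presence of neurons with functional TRPV1 in all three differentiations, with little risk of an artefact producing that pattern. I will run it as written and carry on to the oxaliplatin study.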